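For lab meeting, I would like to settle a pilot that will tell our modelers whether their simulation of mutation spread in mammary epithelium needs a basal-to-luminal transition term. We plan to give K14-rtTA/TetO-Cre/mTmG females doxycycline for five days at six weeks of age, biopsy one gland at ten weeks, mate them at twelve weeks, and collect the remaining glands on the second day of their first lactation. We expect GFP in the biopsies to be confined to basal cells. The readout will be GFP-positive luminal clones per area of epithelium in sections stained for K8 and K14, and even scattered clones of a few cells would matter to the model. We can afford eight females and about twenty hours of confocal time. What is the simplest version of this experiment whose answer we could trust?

The tempting reading is that basal-only biopsies followed by green luminal clones prove a transition. Since a few cells would count, we need to ask how else they could turn up.

Could we mistake their identity? Membrane GFP on thin myoepithelial processes hugs luminal cells, but short confocal stacks can distinguish that from a complete green outline around a K8-positive, K14-negative cell.

Could the pulse label luminal cells directly? Some can express K14 during puberty, and rare founders missed in a quick biopsy survey could expand in pregnancy. Our baseline is therefore only as good as the number of luminal cells we inspect. Area alone won't compare fairly between ducts and distended alveoli.

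Could doxycycline linger? Free drug should clear long before mating. Some might be retained in growing bone and released around lactation, but it would have to reach inducing levels in luminal cells that also express rtTA. That seems unlikely, though we haven't excluded it.

What about recombination without doxycycline? TetO-Cre can leak, and mTmG permanently records even brief Cre activity. Pregnancy and secretory differentiation could change that leak, and both happen after our biopsy. We could then have perfectly clean biopsies and small, truly luminal clones with no basal ancestor. Nothing in the current design separates that from the result we're looking for, so it deserves some of our animals.

Let's keep the schedule with two precautions. First, we dose five females and leave three triple-transgenic littermates undosed, housed separately but biopsied, mated and collected identically. Second, we score biopsies and lactating glands blind with the same stack criteria, recording luminal cells examined as well as area. Two hours per female uses 8 × 2 = 16 hours, leaving four for ambiguous clones.

We recommend a transition term if luminal labeling consistently exceeds both the biopsy frequency and the undosed lactating background, treating each mouse as a replicate. We should expect little or no excess, with moderate confidence, because these lineages normally maintain themselves separately. In that case, the modelers can omit the term for a first pregnancy, with an upper bound on its rate rather than proof of zero.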